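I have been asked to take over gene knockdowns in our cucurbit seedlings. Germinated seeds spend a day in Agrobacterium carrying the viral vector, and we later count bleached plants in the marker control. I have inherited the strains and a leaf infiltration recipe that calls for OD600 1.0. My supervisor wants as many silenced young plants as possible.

Each count comes from seeds that have spent hours surrounded by bacteria, and under that exposure silencing often peaks at low density. Copying the leaf recipe could leave me with only about a quarter of the plants I might get. I will start with a plain one-day soak at OD600 0.4, taking stock equal to final volume × 0.4 / stock OD600. That optimum is uncertain for our cultivar, so I will compare replicate batches from 0.2 to 1.0 and keep whichever density yields the most usable silenced seedlings per seed.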